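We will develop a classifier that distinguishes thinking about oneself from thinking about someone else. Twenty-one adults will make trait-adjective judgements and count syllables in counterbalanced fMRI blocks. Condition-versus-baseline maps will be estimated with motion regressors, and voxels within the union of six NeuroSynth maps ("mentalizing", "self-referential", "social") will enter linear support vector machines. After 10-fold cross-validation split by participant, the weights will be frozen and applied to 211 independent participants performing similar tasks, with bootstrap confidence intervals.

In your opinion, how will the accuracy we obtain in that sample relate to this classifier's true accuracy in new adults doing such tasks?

The estimate depends chiefly on whether the test data can influence the classifier. Here the voxels are chosen from the literature, the weights are learned in 21 people, and everything is frozen before the 211 are scored. Any luck or overfitting in training therefore gives no advantage in the test sample.

The NeuroSynth mask might omit informative voxels, and a different mask would give different weights. That could leave this classifier less accurate than the best one possible. However, the same mask applies to the 211 and to every future participant, so any loss is already part of the true accuracy being estimated. To create optimism, the mask would have to be chosen for its performance in the test sample, which it is not. The small training set likewise affects how good the classifier is without biasing its evaluation.

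What remains is sampling error. As a rough guide, with one forced-choice decision per person and an accuracy near 80%, the standard error would be just under three percentage points, giving a 95% interval of about five to six points either way. Bootstrapping whole participants will capture this.

The accuracy in the 211 should therefore be an essentially unbiased estimate of this classifier's true accuracy in comparable adults doing such tasks, probably within several points of it and about as likely to fall above as below.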